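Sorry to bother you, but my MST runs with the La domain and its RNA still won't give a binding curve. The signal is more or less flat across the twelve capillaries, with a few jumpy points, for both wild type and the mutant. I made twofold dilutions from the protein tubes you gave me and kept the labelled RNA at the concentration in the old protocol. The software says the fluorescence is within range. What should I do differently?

My best bet is that your dilution series misses the binding transition. Twelve twofold dilutions span only about 2,000-fold, so every capillary could be unbound, or every one saturated. Measure the protein stocks by A280 after spinning them, since the labels may no longer reflect what's soluble, and work out your final concentrations after adding RNA.

Then run wild type alone with sixteen points, starting around 20 to 50 µM if the stock allows. Keep the RNA near 10 to 20 nM, or below the expected Kd if the signal permits. Before the full series, compare RNA alone with RNA plus the highest protein concentration, using three or four capillaries each. A difference of at least three times the scatter is worth titrating, and suggests that your flat series was saturated if the top concentration is unchanged.

If there's no clear difference, consider these in order:

- Sticking or aggregation may be hiding the response, and would explain the jumpy points. Look for bumpy traces or shouldered capillary scans. Add 0.05% Tween 20, spin the protein for ten minutes at top speed, and try coated capillaries.
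- The RNA may be degraded or unsuitable. Acceptable fluorescence only shows that dye is present, so check it on a denaturing gel and replace it if needed. Check the label position too, because classical La recognition needs terminal uridines with a free 3′ hydroxyl, which a 3′ dye blocks.
- Binding may produce little MST signal. Try a higher MST power and inspect the early temperature jump, which you can also do in your existing runs.
- The protein may be inactive, in which case you need a fresh aliquot or prep.

If it stays flat, run a native gel shift with the same labelled RNA. A shift means the reagents work, and you can measure affinity that way or by fluorescence polarization. And it's no bother. Bring me the raw traces and capillary scans with the next result.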